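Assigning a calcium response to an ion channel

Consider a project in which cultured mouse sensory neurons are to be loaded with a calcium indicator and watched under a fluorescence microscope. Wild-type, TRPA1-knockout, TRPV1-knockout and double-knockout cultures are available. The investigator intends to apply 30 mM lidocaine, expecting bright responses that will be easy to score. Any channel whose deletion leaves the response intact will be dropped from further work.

This design would wrongly discard TRPV1. At 30 mM, the calcium response to lidocaine includes a component that needs neither channel. Imaging still distinguishes TRPA1 knockouts and double knockouts from wild type, but it misses loss of TRPV1 alone. Patch clamp detects that loss at the same concentration.

A strong stimulus can conceal even more when the readout is secretion. Mouse sciatic nerve exposed to 10 mM lidocaine loses about nine-tenths of its release of the neuropeptide CGRP when either channel is absent. At 30 mM, wild-type release is smaller, knockout release is larger, and even nerves lacking both channels look normal. The best concentration for nerve need not be the best for imaging, so select one as follows.

1. Prepare several concentrations, for example 3, 10, 20 and 30 mM, in imaging buffer at pH 7.4. Include buffer alone.
2. Test all four genotypes at each concentration, with the same dye loading, exposure time and temperature. Give each coverslip a single application.
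3. Subtract each cell's preceding baseline, and summarize the responses for each animal.
4. Examine the double knockouts. Whatever they show above the buffer control arises without either channel. Be wary too of any concentration at which the wild-type response has begun to decline.
5. Choose the concentration that best separates wild type from the deficient cultures, relative to the variation between animals. This step matters most, because a bright response is of little use if the knockout is equally bright.
6. Repeat the comparison at that concentration in fresh cultures. If imaging cannot resolve the TRPV1 knockout at any concentration, record whole-cell currents at 30 mM.

The investigator should run the concentration series first and keep TRPV1 in the project.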